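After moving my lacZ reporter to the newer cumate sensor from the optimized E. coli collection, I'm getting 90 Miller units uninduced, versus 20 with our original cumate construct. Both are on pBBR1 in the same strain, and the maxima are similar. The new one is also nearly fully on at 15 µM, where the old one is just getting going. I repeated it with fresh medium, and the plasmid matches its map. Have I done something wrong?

No, this looks like a real difference between the sensors. If yours is the Marionette version, its repressor, CymR^AM, carries S110G and A171V. These make it respond at lower cumate, but on pBBR1 they also raise leak and narrow the titration range. Check those two residues on your map.

If 90 units is tolerable, carry on and titrate at 0, 0.5, 1, 2, 5, 10, 20, 100 and 200 µM. Run both constructs at matched OD, with a promoterless control to show the assay background.

If you need a tighter off state, the original is the easiest choice. To keep the new one, restore both Ser110 and Ala171, retaining its P_CymRC promoter and codon-optimized repressor gene. This should widen the graded range and may leak even less than your original, but compare all three in your strain. Failing that, try increasing CymR expression, which should reduce leak but may raise the dose needed. A weaker lacZ ribosome binding site also works, although it lowers the maximum too.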